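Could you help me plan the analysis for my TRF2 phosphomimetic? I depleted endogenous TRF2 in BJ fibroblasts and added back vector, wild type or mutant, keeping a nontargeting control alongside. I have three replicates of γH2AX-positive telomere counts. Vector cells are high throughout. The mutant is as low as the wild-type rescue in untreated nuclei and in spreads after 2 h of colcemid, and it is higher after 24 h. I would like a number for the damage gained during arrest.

Use the ordinary subtraction. It would mislead if your substitution shortened the roughly four-hour wait before arrested telomeres lose protection, because mitotic foci would then contaminate the early baseline. Your mutant matches the rescue both in nuclei and at 2 h, so there is no early excess to misassign. Your vector and wild-type lines also show that the nuclear assay can detect failed protection.

1. For each line and replicate, calculate the mean number of positive telomeres per spread at each harvest.
2. Subtract the 2 h mean from the 24 h mean to obtain the gain during arrest. Keep nuclear counts out of this calculation, since foci are detected differently there.
3. Subtract the wild-type rescue's gain from the mutant's gain, and report the average and variation across replicates.
4. Plot the nontargeting control's gain beside them. Overexpressed wild-type TRF2 suppresses foci even after a day of arrest, so a mutant that exceeds it may simply allow the normal response.

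You can describe deprotection in this mutant as still requiring prolonged arrest.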